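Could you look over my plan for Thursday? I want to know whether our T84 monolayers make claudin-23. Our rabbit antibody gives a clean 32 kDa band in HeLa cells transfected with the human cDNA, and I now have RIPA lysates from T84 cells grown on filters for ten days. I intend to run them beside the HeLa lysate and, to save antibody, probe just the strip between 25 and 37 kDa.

Keep the membrane whole, because that strip could miss your protein. Endogenous claudin-23 in T84 cells can run near 130 kDa, probably as an oligomer that survives SDS, so your HeLa control does not establish its position. Resolve and transfer roughly 15 to 250 kDa. Load equally mature T84 cultures carrying a non-silencing shRNA or either of two independent claudin-23 shRNAs, and image the full lanes. Accept the bands that weaken with both knockdowns, whatever their size. Evidence for the 130 kDa position is limited, so let your knockdowns decide.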